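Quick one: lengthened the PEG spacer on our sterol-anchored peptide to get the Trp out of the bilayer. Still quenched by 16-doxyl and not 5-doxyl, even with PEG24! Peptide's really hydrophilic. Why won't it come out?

My bet is that it's already out and the doxyl result is misleading you. On a lipid-anchored peptide, a water-exposed surface Trp can be quenched by 16-doxyl alone, whereas a buried one usually responds to both probes. Don't read a depth from this pattern. I'd consider these causes, in order:

1. The probes aren't reporting depth. The mobile 16-doxyl group is probably looping up (snorkelling) to the surface, and free doxyl stearates can bind peptides directly, especially cationic ones. Snorkelling doesn't fully explain why 5-doxyl does nothing, so rule out a degraded or poorly incorporated probe. Use fresh doxyl PCs, dried into the lipid film at a matched 10 mol%.

2. The conjugate is forming its own micelles, which take up fatty acid probes without any orderly depth relationship. Longer PEG makes this more likely. Include the conjugate in the film at 0.5 to 1 mol% and check that it elutes with the vesicles on Sepharose CL-4B.

3. You're watching something other than Trp. A fluorescent sterol impurity would stay buried whatever the spacer. Look for structured excitation near 325 nm with emission around 375 nm, and repurify if you find it.

4. The Trp really is folding back. PEG is flexible, so extra length won't pull it off the membrane or its own sterol. Try a stiff oligoproline spacer or glutamates beside the Trp.

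The quickest check is to excite at 295 nm and compare your vesicles with unanchored peptide plus plain vesicles, subtracting lipid blanks. Then titrate both with acrylamide to 0.2 M, correcting for dilution and its absorbance. Emission near 350 nm and similar Stern-Volmer slopes mean the Trp is out, although tethering alone can lower the slope somewhat. Unbound peptide also looks exposed, so confirm anchoring with the column or a di-8-ANEPPS binding titration. Emission below about 340 nm with much weaker quenching suggests burial or aggregation, so run the column next. Also try 16-doxyl on the unanchored control, since quenching there shows the anchor isn't responsible.

If it's still ambiguous, test protease access or target binding on intact vesicles before making another spacer.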